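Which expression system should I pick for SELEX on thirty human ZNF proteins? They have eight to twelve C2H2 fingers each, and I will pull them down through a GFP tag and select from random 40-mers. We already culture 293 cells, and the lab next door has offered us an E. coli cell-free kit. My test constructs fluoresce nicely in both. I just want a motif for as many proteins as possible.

I would buy a coupled wheat germ kit and reclone into an SP6 vector with N-terminal eGFP. As a rough planning guide, half your proteins may give motifs that way, versus one in six from 293 lysate and one in ten from bacterial translation. The native host sounds safest, but it mostly leaves these arrays without a motif. Your fluorescence cannot settle the choice, and neither can a tidy western, since both only show expression. Go by enrichment that repeats, and bring out the 293 cells for whatever fails in wheat germ.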